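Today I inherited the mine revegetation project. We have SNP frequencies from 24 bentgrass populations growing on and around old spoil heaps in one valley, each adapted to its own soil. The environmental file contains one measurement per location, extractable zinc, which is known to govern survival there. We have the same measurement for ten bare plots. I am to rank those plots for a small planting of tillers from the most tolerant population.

I'll use a geometric genomic offset. Do the coefficients need special handling? With only 24 populations, they might if I had several correlated soil variables. A joint fit would divide their effects unreliably, and I would consider estimating each separately and stacking the results. But zinc is my only predictor, so there is nothing to divide. The standard fit is right.

I'll standardize zinc, scale the plots identically, and select K from a genetic PCA. Then I'll run one latent factor mixed model on all SNPs passing quality and frequency filters, using `lfmm2(Y, X, K=K, effect.sizes=TRUE)@B` in LEA.

With a single column in B and L SNPs, dᵀBᵀBd/L reduces to the squared zinc difference multiplied by the mean squared effect. The lowest score marks the best prospect. The order must therefore match squared zinc distance exactly, which gives me a check on my code.

I should tell the team that the genetic data cannot change this order, and that the scores do not give survival probabilities.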